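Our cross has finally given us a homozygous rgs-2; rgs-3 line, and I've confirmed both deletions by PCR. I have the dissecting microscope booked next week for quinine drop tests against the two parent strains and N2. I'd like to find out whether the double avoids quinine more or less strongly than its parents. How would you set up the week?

The usual first choice is one wait off food for everyone, but that can reverse your answer. The parents shift from underresponding to overresponding by about 30 minutes, and the double only around 45 to 60. Treat these lightly documented times as guides. On three days, test fresh worms of every strain, N2 included, at 10, 30, 45 and 60 minutes with buffer, 1 mM and 10 mM quinine, totaling at least 40 per condition. Subtract time-matched N2 responses and compare entire curves, continuing longer if they are still rising.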